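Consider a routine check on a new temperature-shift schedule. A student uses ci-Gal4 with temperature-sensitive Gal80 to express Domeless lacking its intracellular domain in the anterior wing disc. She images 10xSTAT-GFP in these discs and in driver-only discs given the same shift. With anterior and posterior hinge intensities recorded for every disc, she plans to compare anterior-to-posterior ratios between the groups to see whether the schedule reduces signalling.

Rejecting her ratio out of hand would discard a useful internal reference. The posterior becomes misleading when anterior Stat92E or Domeless is removed by RNAi. The pathway then stops restricting its ligand, Unpaired, and the excess spreads to posterior cells, raising their signalling and sometimes switching their fate.

This student, however, is expressing a truncated receptor. It binds and retains Unpaired while blocking the response, and has no comparable effect on neighbouring cells. She can proceed as planned.

For each disc, subtract background and divide the anterior hinge mean by the posterior hinge mean. Draw the regions by the same landmarks throughout and avoid saturated images. This division cancels brightness differences shared by the whole disc, such as those from mounting. Compare the ratios between groups, treating each disc as one observation. The driver-only group accounts for the natural difference between compartments, so the remaining fraction of reporter signal is the mean experimental ratio divided by the mean control ratio. Some residual signal is unsurprising, because the block may be partial and GFP takes time to decay.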